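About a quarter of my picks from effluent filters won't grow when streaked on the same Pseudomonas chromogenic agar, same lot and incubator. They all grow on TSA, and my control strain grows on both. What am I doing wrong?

Probably nothing. My best bet is that those picks aren't P. aeruginosa. Effluent organisms can grow on a membrane, perhaps sheltered from selective agents or fed by neighbours, yet fail in direct contact with selective agar. On RAPID'P. aeruginosa agar, losing about a quarter is unsurprising, and nearly all true P. aeruginosa regrow, so restreaking is a cheap confirmation step. Verify that before relying on it with another brand. Your control suggests the medium is fine.

The possibilities, likeliest first, are:

1. They are background organisms breaking through. Filter smaller volumes or dilutions, read on time, and pick well separated colonies. On RAPID'P. aeruginosa, include brown-tinged ones, since most true effluent colonies look like that and purely blue or green ones are often other organisms.
2. They are stressed Pseudomonas. Cells from old or refrigerated plates may fail where a fresh control copes, so pick promptly.
3. The inoculum is too small or mixed. Tiny colonies give few cells, and TSA may be growing a companion organism. Suspend the colony in a drop of saline and streak both agars from that.

To tell these apart, take about ten failures from fresh TSA, check purity, do a Gram stain and oxidase test, and restreak lightly on the chromogenic agar beside your control. Typical growth now points to stress or inoculum. A second failure points to background, especially if the isolate isn't an oxidase-positive, Gram-negative rod. Aeromonas is common in effluent and also fits that description, but it ferments glucose. Use MALDI-TOF or 16S sequencing for any still unclear.

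If you report counts, adjust them by the proportion confirmed, keeping these picks in the denominator.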